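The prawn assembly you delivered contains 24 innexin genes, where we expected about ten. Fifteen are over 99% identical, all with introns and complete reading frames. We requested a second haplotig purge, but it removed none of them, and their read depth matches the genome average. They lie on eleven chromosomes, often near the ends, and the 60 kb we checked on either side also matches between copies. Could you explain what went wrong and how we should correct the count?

Most likely the assembly is right, and the fifteen copies belong to an endogenous nimavirus, a relative of white spot syndrome virus. In penaeid prawns these occur as repeated elements of roughly 200 kb or more, often in telomeric repeats, and some carry innexins with introns. That would leave nine host genes, close to your expectation. Normal depth and separate chromosomes argue against haplotigs, and your 60 kb flanks would still be inside the virus.

To confirm this:

- Search the translated flanking ORFs against nimavirus proteins, including those of majaniviruses. Viral DNA polymerase, helicase and virion genes together would be convincing.
- Extend the alignments to about 500 kb on each side, find where similarity ends, and check that long reads span those junctions.
- Build a consensus of the element and map it back to the assembly. Total nonoverlapping matched length divided by consensus length should give roughly fifteen copies, as should half the number of junctions. Check that each of the fifteen innexins lies inside one.
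- Build an arthropod innexin tree that includes nimaviral copies. The fifteen should form one tight group, with the other nine beside their crustacean orthologues.

If confirmed, report nine host innexins plus fifteen copies in endogenous viral elements. Keep the sequence in the assembly without further purging, but exclude all genes within those elements from host family counts, since apoptosis inhibitors may be inflated too.

If the blocks contain only ordinary prawn genes and repeats, subtelomeric segmental duplication is the alternative. In that case, retain 24 and describe fifteen as recent duplicates.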